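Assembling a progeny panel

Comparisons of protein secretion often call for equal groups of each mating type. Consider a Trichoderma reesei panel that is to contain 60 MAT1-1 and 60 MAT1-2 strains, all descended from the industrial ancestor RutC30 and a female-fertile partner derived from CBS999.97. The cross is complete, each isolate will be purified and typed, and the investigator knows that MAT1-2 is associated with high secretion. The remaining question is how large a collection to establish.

A quick estimate of 120 isolates would fill the MAT1-1 group and leave the MAT1-2 group about half empty. Meiosis distributes the two alleles equally, but a collection contains only survivors, and roughly three quarters of those from this pairing are MAT1-1. The mutagenized parent's rearrangements may kill certain spores, although this is unproven. Random sampling faithfully reproduces the imbalance, and the association with high secretion only raises MAT1-2 above a low baseline.

Size the collection on the scarcer type. Estimate its frequency, p, by typing 50–100 unselected viable progeny of the actual parents. To obtain k with about 95% assurance, choose the smallest n such that np − 1.645√(np(1−p)) ≥ k − 0.5. For k = 60 and p = 0.25, n is 287. Repeat at the lower confidence limit, which would give 360 if that limit were 0.20, and divide by the establishment rate.

Evidence for the quarter is confined to one parental pair. For wild parents with matching karyotypes, 1:1 remains a reasonable default.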